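A microbiologist counting bacteria on seedling roots would naturally assume that rinsing removes only strays. Yet some Bacillus strains grow in thick clumps that shear off in the wash. Much of their population goes down the sink, and excellent colonisers end up with ordinary counts.

A molecular biologist may place similar trust in the magnetic beads used to clean up short DNA strands. At around 40% isopropanol, however, most strands under 40 nucleotides never bind. They are poured off, leaving less DNA and a mixture skewed toward longer pieces.

In both cases, a step meant to clean the sample also sorts it, and only one of the piles gets measured.

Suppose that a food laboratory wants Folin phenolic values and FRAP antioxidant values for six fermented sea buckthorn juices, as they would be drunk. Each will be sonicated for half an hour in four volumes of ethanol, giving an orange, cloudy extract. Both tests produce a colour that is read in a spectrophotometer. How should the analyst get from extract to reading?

Particles scatter light, so something must be thrown away, and anything travelling with it will go uncounted. Here the pulp is the counterpart of the sheared clumps and unbound strands. It probably retains reactive compounds despite the extraction. Removing it at the outset lowers this juice's Folin values by about a fifth to a third, and FRAP values fall too, so the drinks would be undersold.

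The microbiologist can rinse gently, and the molecular biologist can add more alcohol. Adjusting the separation offers the juice analyst little, since a fast spin loses at least as much as a filter. What helps is changing the order. Shake up the extract before pipetting, let the colour develop fully with the solids present, and only then pass it through 0.22 μm nylon. Read promptly, and put standards and blanks through the same steps.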